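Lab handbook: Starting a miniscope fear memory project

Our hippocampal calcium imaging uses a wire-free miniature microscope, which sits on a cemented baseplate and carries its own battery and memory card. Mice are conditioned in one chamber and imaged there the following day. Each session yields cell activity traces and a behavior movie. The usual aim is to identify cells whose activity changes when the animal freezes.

1. Weigh everything, including cement, and minimize it, because the neck carries it all.
2. Before scheduling the cohort, film habituated, unshocked mice for whole sessions with and without scopes. Evidence is too sparse to trust a weight limit.
3. Look from the side for scopes leaning on floors or walls. This makes rest and freezing indistinguishable, even by hand.
4. If leaning or excess stillness appears, lighten or counterbalance the scope and retest, since rescoring cannot help.
5. If leaning remains frequent, measure freezing in separate, scope-free mice treated identically. You lose bout alignment but gain interpretable behavior.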